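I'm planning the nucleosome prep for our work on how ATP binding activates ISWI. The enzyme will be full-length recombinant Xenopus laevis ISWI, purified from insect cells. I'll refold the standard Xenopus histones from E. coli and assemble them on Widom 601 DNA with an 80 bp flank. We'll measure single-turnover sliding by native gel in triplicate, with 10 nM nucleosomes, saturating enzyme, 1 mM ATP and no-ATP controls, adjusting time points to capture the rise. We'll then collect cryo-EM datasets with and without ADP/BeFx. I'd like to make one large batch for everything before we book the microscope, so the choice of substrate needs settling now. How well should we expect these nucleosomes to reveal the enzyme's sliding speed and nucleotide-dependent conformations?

The features ISWI needs from a nucleosome should all be present in your prep. It is stimulated by the basic patch of the H4 tail, engages the H2A/H2B acidic patch and senses flanking DNA. Histones from E. coli provide both patches without the acetylation that could dampen activation, and they match your enzyme's species. The 80 bp flank is long enough for the DNA binding domain, and moving from the end toward the center should give a clear gel shift.

The 601 sequence deserves more thought, because it was selected for gripping the octamer tightly, and you are asking an enzyme to loosen that grip. It could slow sliding or favor certain stopping positions. However, ISWI motors generally move 601 nucleosomes readily, and your question concerns activation on a fixed substrate. A weaker sequence would give you mixed starting positions, blurring both the gel and the maps. I would keep 601 and treat the rate as specific to it.

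Your enzyme also lacks the partner subunits it has in the egg, and being full length, it retains its autoinhibitory regions. It may therefore be slower than a complete remodeling complex, but that regulation is what you want to study. Adjustable time points accommodate a slow or fairly fast enzyme, saturation removes binding as the limiting step, and the no-ATP controls cover spontaneous movement. The gel will report overall repositioning, including any pauses, so it won't give the speed of individual steps.

For cryo-EM, I expect a well resolved nucleosome with the motor bound about two helical turns from the dyad, and a reasonable chance of seeing its lobes close with ADP/BeFx. I am less sure about the regulatory regions and the DNA binding domain, which may be too mobile to resolve. Saturating enzyme may also put two motors on some particles, which classification should separate. Neither difficulty is likely to be cured by different histones or another positioning sequence.

I am fairly confident that these nucleosomes will give you a measurable sliding rate and a sound basis for comparing the two states. Go ahead and make the large batch as planned.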